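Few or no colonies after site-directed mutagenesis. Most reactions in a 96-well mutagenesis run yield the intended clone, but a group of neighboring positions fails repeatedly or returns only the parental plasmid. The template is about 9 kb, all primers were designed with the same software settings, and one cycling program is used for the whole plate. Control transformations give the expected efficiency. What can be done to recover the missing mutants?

Failures at neighboring positions most likely reflect a GC-rich or structured stretch of template that the shared conditions cannot handle. Check the local sequence and primers for GC content, hairpins and repeats. If the failures also share a plate edge, rerun them in tubes to exclude evaporation.

Repeat a few with 3 to 5% DMSO or the polymerase's GC enhancer, across an annealing gradient of about 58 to 72°C. With Q5 or a similar enzyme, use 1 to 10 ng of template, 98°C denaturation, 25 cycles and about five minutes of extension. Include a successful primer pair and run the products on a gel.

If there is no 9 kb band, redesign the primers. Fully complementary pairs tend to anneal to each other, so use partially overlapping ones, or back-to-back primers followed by phosphorylation and ligation. Parental colonies are usually just the background left when amplification fails. If they persist despite a strong band, reduce the template and digest with fresh DpnI for one to two hours. A good band with few colonies warrants cleanup and growth at 30°C in a stable cloning strain.

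For any holdouts after one round, order synthetic fragments carrying the mutations and insert them by Gibson assembly or restriction cloning. Because the positions cluster, one cut backbone should serve for all. Confirm the clones by whole-plasmid sequencing.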